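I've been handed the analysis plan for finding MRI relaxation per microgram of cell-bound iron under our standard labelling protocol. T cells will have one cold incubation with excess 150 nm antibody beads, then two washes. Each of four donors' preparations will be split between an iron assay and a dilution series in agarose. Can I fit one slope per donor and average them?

There's only one helping of reagent here, and uptake from one helping can finish early if its reactive share is small. With these beads that probably accounts for cells stopping at about half of capacity until they get a fresh suspension. Mine may well stop there too.

That would mislead me if I assumed a full surface to calculate iron, or reported a maximum. But my horizontal axis is iron measured on the same preparation, and the question concerns cells labelled in this very way. Unused room enters nowhere in the calculation.

I'll keep the single incubation, fit relaxation rate against measured iron concentration for each donor, and report the mean and spread of the four slopes.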